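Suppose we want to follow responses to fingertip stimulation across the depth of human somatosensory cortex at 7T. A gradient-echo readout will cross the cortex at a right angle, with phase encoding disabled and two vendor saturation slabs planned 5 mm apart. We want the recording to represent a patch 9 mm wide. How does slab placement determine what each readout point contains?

Measure the surviving fraction f(y) across the line by dividing saturated by unsaturated phase-encoded FLASH images. Without phase encoding, tissue signal m(x,y) yields

S(x) = ∫ m(x,y) f(y) dy.

Thus every incompletely suppressed position contributes. The display implies that f vanishes outside the gap, but in humans at 7T it extends further, by a set-up-dependent amount. Closing the gap reduces both its half-maximum width and its centre value, f(0), so lines near 4 mm call for four custom bands. Here, begin at +5 mm and step down until the width is within 9 mm, overlapping only while f(0) stays adequate.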